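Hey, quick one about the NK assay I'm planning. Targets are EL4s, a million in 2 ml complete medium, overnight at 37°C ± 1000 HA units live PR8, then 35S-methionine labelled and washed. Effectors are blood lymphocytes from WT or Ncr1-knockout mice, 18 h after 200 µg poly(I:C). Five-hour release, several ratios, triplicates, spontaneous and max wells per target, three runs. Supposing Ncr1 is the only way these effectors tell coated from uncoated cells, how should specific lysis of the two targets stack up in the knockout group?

I'm counting labelled material released into the supernatant, so anything that makes targets leak could resemble killing. Live PR8 makes me wonder whether coated EL4s will die unaided. But labelling follows the overnight incubation and requires protein synthesis, so cells already dead contribute little. Each target also has its own spontaneous and maximum wells, which correct for differences in leakage and incorporation. Viral damage would have to be substantial, with spontaneous release above roughly 30% of maximum, before I'd distrust that correction, and nothing here suggests it will be.

Could equal lysis just mean inactive effectors? Poly(I:C) activates NK cells without requiring Ncr1, and their other receptors and killing machinery remain available. EL4s are fairly poor NK targets, so baseline lysis may be low, but extra killing of coated cells by WT effectors would show that the coating and assay worked.

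With Ncr1 as the only means of discrimination, I expect knockout effectors to give essentially equal specific lysis of coated and uncoated targets at every ratio. The curves should overlap and needn't sit at zero, while WT effectors should kill the coated targets better.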